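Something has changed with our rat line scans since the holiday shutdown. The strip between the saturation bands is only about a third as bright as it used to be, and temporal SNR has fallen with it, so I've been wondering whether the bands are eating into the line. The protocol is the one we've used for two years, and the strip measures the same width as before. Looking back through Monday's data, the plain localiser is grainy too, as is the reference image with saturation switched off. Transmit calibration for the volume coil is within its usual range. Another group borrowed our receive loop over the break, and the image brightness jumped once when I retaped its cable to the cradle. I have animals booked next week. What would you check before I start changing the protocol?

Check the receive loop and its cable first. The localiser and unsaturated reference are also poor and the strip width is unchanged, which clears the bands. Normal transmit calibration points to the receive side, and the jump during retaping strongly suggests a broken conductor or loose connector.

1. Inspect and reseat every connector, and confirm that the loop is on the right port, selected for reception and lying in its usual orientation.
2. Image a phantom repeatedly while gently flexing the cable between scans, especially near the plug and loop. Any jumps localise the fault. Compare SNR with old data, since brightness depends on gain and scaling.
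3. Check tuning and matching under load, as the other group may have retuned it. A dip that flickers on a network analyser suggests a bad cable, joint or capacitor.
4. Swap in a known good loop. If SNR stays low, have the preamplifier, its power supply and the detuning bias checked, since the shutdown may have affected them. Normal SNR with the volume coil alone would help clear the shared electronics.

Keep the loop away from animals until it passes, because failed detuning can cause heating. Arrange a spare or repair now, and postpone if neither arrives, as the volume coil is unlikely to be sensitive enough. Once it's fixed, add strain relief and record a baseline phantom SNR.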